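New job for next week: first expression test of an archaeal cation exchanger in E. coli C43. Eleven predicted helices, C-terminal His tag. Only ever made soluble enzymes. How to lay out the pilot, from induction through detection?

I'd run a small temperature and IPTG grid and judge it by what reaches the membrane fraction. Assuming a T7 vector, start from fresh transformants and grow 50 ml TB cultures at 37°C to an OD600 of about 0.6. Induce with 0.1 or 0.5 mM IPTG, for either 4 hours at 30°C or overnight at 20°C. Include an empty vector control and record final ODs.

Sonicate equal cell masses in 50 mM Tris pH 7.5, 200 mM NaCl with protease inhibitors and DNase. Spin at 10,000 g for 15 minutes to pellet debris and inclusion bodies, then spin the supernatant at 100,000 g for an hour to collect membranes.

Don't boil the samples, because these proteins aggregate. Even 37°C can be too warm for a very hydrophobic one, making it look unexpressed, so split each sample in SDS sample buffer for this first blot. Warm half at 37°C for 20 minutes and leave half at room temperature for about 45 minutes. Run matched proportions of each fraction on a 12% gel, blot with anti-His alongside a tagged positive control, and keep whichever treatment gives the clearer band. Expect it at roughly 70 to 85% of the predicted mass, often invisible by Coomassie.

Solubilise the best membranes in 1% DDM for an hour at 4°C and ultracentrifuge again. If most signal stays in the supernatant, scale up. If expression is poor, check rare codons and try C41 or Lemo21. For screening many constructs, a C-terminal GFP fusion is quicker, provided that terminus is cytoplasmic.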